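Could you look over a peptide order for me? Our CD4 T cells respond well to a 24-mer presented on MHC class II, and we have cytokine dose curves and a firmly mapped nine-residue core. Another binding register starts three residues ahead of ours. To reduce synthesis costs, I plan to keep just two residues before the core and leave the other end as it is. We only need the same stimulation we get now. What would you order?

Native residues beyond the two nearest the core can contribute severalfold to a class II peptide's potency, and glycines may replace them only in part. Order a version with four native residues before your core. Leave the other register's anchor in place, since deleting it may cost more than any competition does. The evidence covers few epitopes, so titrate the parent alongside versions with four, three and two flanking residues, all with matching C-termini and end chemistry. Go below four only if both EC50 and maximal response hold up on repetition.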